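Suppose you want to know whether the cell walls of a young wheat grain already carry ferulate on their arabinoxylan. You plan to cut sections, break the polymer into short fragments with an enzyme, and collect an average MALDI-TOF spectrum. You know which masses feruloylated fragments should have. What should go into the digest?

Use xylanase together with acetylxylan esterase. In at least one wheat cultivar, that pair gives faint peaks assigned to feruloylated fragments at m/z 745 and 877. After xylanase alone you cannot distinguish them, and isotopes of acetylated fragments occupy those positions. Would better resolution do instead? Perhaps not, because we don't know whether the esterase exposes these ions or generates them. So, on any instrument, compare neighboring sections with and without esterase, raising its dose until the 42 Da acetyl ladders go. If both peaks survive, keep both enzymes.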